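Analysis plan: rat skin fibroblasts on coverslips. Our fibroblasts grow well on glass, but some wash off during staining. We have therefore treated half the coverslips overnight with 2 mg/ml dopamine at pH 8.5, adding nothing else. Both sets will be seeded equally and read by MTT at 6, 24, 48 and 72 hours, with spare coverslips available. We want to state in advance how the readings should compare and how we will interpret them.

An MTT reading arises as the number of cells present multiplied by the activity of each. Polydopamine helps cells attach, but contact with it also slows their division, even though the free material is harmless. Since our glass already supports growth, extra grip buys only a short lead. We predict that coated coverslips will read higher at 6 hours and fall below plain glass over 24–72 hours, with fewer cells of normal activity.

We will seed sparsely, subtract matching cell-free blanks, and divide each coated reading by the glass reading from the same hour. The crossover is where this ratio drops below one.

On spare coverslips, we will estimate cell number from DNA and divide signal by that number. A lower total with unchanged signal per cell will be reported as fewer cells. EdU incorporation will test whether slower division is responsible, since a low MTT value alone cannot establish toxicity.

Findings differ between laboratories, and the detailed evidence comes from human marrow stem cells, so a pilot will check the direction and size of the effect in our fibroblasts.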